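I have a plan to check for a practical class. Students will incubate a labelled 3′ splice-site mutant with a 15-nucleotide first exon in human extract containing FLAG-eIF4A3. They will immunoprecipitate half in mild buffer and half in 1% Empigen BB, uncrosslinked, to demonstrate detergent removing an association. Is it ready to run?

The demonstration relies on a treatment erasing a signal, and resistant structures can upset that. Collagen IV still gives strong mass spectrometry signals after collagenase, probably through its undigested end domains. Likewise, eIF4A3 locked onto RNA by MAGOH–Y14 survives Empigen, so an ordinary substrate would give the students two bands.

But that clamp needs RNA to close around, 20–24 nucleotides upstream of the junction, and this exon is only 15 long. No resistant complex can be deposited there. What remains is loose association with the splicing machinery, which Empigen does remove. I'll approve the plan unchanged, expecting a band in mild buffer and background in Empigen.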